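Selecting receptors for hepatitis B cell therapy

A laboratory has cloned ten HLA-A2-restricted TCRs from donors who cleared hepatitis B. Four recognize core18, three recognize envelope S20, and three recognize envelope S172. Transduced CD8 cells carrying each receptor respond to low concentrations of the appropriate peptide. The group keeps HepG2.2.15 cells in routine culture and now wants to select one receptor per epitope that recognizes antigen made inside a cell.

The usual approach is to keep whichever receptors respond to HepG2.2.15, but this can wrongly eliminate an entire specificity. The line stimulates core18 and S20 T cells well. Yet an S172 receptor can miss it and still recognize S-transfected HeLa or infected HepaRG carrying HLA-A2, as well as envelope-rich HepG2-SML. Low antigen combined with modest avidity may be responsible, and cell background may contribute.

The essential precaution is to vary both antigen level and background from the outset. Transiently transfect HLA-A2-expressing HeLa with full-length, epitope-matched S, and run it beside HepG2-SML and HepG2.2.15. Provide a corresponding core transfectant and antigen-negative cells of both backgrounds. Add TCR-positive effectors at ratios from 1:1 to 1:50, allowing 72 hours for hepatoma targets. Measure both viability and IFN-γ, since killing can occur with little cytokine.

Interpret each epitope separately. A target is validated when any receptor against that epitope responds antigen-specifically. Reject for nonrecognition only on a validated target, and also reject receptors that react without antigen. If a whole group fails, raise expression and try another background.

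Rank survivors within each epitope by function, as multimer staining can mislead. Include purified, transduced CD4 cells to reveal coreceptor independence.

Confirm finalists on infected, differentiated HepaRG expressing HLA-A2. Withdraw hydrocortisone when adding T cells and finish at about two days, because the targets tolerate this change poorly. Measure IFN-γ, ALT, HBeAg and viral DNA. Express DNA per well, since T cell proliferation distorts per-cell values.

Evidence for this false negative is confined to one epitope and very few receptors. To investigate its cause, vary expression in one background, then compare the same construct across backgrounds at similar antigen and HLA levels. None of these models proves presentation in patients' hepatocytes.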